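It is easy to read the Canadian FRAX calculator's "previous fracture: yes" as a full account of someone's old broken bones. Yet that box groups people who had one wrist fracture with people who had several fractures or a diagnosed spinal one. Their extra risk is blended away, and the calculator underestimates it.

Cell biologists meet something similar when comparing resting and dividing cells under stress. Many cells labelled "dividing" enter rest after treatment and survive better. They lift their group's average, so rest seems less protective than it is.

In both cases, one label covers members that behave differently, and averaging them shrinks a real difference.

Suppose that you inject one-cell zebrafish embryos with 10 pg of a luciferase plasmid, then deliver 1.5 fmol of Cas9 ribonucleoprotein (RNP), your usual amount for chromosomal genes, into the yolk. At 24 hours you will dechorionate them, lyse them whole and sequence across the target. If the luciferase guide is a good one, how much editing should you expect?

Here too, a single figure covers a mixed population, and will understate whatever happens in only part of it.

| Case | Single label | Hidden division |
|---|---|---|
| Fractures | Previous fracture | Higher and ordinary risk |
| Stress | Dividing | Entering rest and still dividing |
| Embryos | Plasmid | Nuclear and cytoplasmic |

Cytoplasmic plasmid probably escapes editing, because cutting and repair are mainly nuclear. Expect a low reading, possibly too low to detect, which would wrongly condemn the guide.

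FRAX can be corrected with a multiplier, but the dilution here is of unknown size, so separate the copies physically. Isolate nuclei from ice-cold homogenate by two 8-minute spins at 5,000 × g through a 1 M sucrose cushion, and extract DNA from the pellet. As a separate requirement of plasmid targets, double the RNP to about 3 fmol.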